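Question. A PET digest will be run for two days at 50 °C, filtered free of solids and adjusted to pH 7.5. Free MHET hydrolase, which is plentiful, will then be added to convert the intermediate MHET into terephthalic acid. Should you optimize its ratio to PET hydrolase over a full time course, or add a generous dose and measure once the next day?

Model answer. Combining two enzymes and reading one endpoint can mislead when one hinders the other early and assists it only later. During PET digestion, free MHET hydrolase can lower 24-hour conversion and pay off only near 48 hours. The evidence is mixed, so that needs checking wherever plastic is still being digested.

Such a penalty, however, requires ongoing depolymerization. Here filtration removes the plastic before the helper arrives, so the total of soluble aromatic products is already fixed. The helper merely converts one into another, and more enzyme does so sooner. Add the generous dose, and confirm by a single HPLC measurement that the MHET is gone.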